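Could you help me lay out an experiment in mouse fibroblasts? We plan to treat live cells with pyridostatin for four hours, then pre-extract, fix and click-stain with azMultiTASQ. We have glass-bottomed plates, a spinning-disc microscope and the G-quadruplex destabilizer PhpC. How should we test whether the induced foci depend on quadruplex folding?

You will be using one treatment to oppose another in living cells, which can respond to either. Whenever the opposing treatment moves the readout by itself, the doubly treated sample mixes that movement with the inhibition you want to measure. If PhpC adds foci while preventing some of pyridostatin's, the total may barely change, and you would wrongly decide that folding is irrelevant.

With this staining, PhpC alone can indeed raise counts, about 1.5-fold in nuclei and 4.5-fold in cytoplasm, for unknown reasons. That rests on one cancer line, so in fibroblasts it is a suspicion to check.

Prepare vehicle (V), ligand (L), PhpC alone (P) and both (PL). Give 20 µM PhpC an hour ahead of the ligand, starting with 2 µM pyridostatin. Count the two compartments separately, and report P/V to show how your baseline behaves. Provided L/V clearly exceeds one, read destabilization as a smaller ligand-induced rise over the PhpC background: across independent experiments, PL/P should be below L/V, and PL − P below L − V.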